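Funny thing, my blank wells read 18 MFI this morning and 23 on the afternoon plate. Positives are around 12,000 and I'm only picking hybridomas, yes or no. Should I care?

No, 18 and 23 are both good, low blanks, and a difference of 5 MFI is ordinary noise against positives of 12,000. Keep your usual cutoff and go ahead and pick your hybridomas.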